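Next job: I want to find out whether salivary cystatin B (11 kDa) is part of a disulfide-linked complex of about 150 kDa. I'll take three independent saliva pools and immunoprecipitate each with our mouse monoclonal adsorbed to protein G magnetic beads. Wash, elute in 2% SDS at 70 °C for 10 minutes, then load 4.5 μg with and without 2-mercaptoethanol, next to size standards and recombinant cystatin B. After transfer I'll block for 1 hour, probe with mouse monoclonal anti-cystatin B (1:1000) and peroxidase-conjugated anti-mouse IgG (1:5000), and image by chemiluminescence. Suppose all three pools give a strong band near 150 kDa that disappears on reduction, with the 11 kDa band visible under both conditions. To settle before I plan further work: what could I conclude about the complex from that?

Protein G holds antibody noncovalently, so hot SDS elutes the mouse monoclonal along with its antigen. Unreduced IgG runs near 150 kDa, and my anti-mouse secondary will detect it directly. Reduction splits it into chains of roughly 50 and 25 kDa, removing that band. All three pools would show this with or without a complex.

I could therefore conclude only that monomeric cystatin B was recovered. A real complex might be hidden under the IgG, but this blot cannot tell me. I'll repeat the detection with directly labelled anti-cystatin B, or a rabbit primary and a secondary cross-adsorbed against mouse IgG, alongside antibody-coated beads without saliva and unreduced input saliva.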